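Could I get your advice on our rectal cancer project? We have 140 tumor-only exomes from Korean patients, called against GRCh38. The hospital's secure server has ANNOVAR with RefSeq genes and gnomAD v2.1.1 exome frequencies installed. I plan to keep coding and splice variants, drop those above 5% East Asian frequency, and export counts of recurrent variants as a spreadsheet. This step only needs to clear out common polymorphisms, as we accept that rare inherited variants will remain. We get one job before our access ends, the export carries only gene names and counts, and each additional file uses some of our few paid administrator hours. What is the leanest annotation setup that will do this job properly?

A 5% cutoff makes modest demands on a population database. The roughly nine thousand East Asian exomes in gnomAD v2.1.1 include many Koreans and estimate such frequencies precisely. A Korean panel would mostly refine borderline or rare alleles, which are tolerated here. Coding and canonical splice positions also lie largely within exome coverage.

The genome build matters more. Version 2.1.1 was called on GRCh37, so its hg38 ANNOVAR table is a liftover. Most positions transfer correctly, but some regions were rebuilt or map poorly, and at some sites the reference allele itself changed. An ordinary polymorphism called against GRCh38 can then have no matching record. The filter must retain unmatched variants, since true somatic mutations are usually unmatched too.

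The affected fraction of the exome is small, but ranking by recurrence concentrates it. A missed allele at 30% frequency would appear in about 70 of 140 patients, well above the count expected for any single KRAS substitution. Even a few dozen such sites could crowd the top of the spreadsheet. With coordinates and alleles they could be removed afterward, but gene names and counts allow no such repair, and there is no second job.

A frequency table called natively on GRCh38 addresses this gap for the cost of one installation. The gnomAD v4.1 exomes supply East Asian frequencies and make the older table redundant.

Have the administrator add one database, ANNOVAR's hg38 gnomAD v4.1 exome table. Run it with hg38 RefSeq in place of v2.1.1, dropping variants above 5% East Asian frequency and retaining those without a record. The number of false recurrences under the old table is unknown, but the risk is likely enough to justify this one file.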